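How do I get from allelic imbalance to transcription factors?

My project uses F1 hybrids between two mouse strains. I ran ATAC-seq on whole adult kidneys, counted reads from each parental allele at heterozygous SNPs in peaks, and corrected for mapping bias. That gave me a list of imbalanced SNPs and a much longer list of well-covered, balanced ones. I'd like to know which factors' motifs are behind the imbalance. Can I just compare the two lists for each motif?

Do run that comparison, but expect it to favor factors active across the kidney. Your reads come from proximal tubule, collecting duct, endothelium and more. A collecting duct factor explains only a sliver of your imbalanced SNPs, and idle matches to its motif elsewhere wash out the enrichment. Measuring both alleles in one animal doesn't prevent this, and neither does GC matching. You need to repeat the comparison inside each cell type's open chromatin.

Download an adult mouse kidney single-cell ATAC atlas. The strain needn't match, because you're only borrowing regions. Make a region set per cell type or state. If you use topic modeling, threshold the region probabilities, confirm that the right cells have those regions open, and drop topics that track batch. Give widely open regions their own sets.

Now comes the part that matters most: **cut both SNP lists down to the same set**. Compare imbalanced collecting duct SNPs with balanced collecting duct SNPs. If you keep the kidney-wide controls, you risk simply rediscovering which motifs are common in collecting duct enhancers.

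For each motif, score both alleles and subtract the score of the allele with fewer reads from that of the allele with more. Treat an absolute difference over 2 as altered, trying nearby values because scales vary. Run Fisher's exact test on imbalanced/balanced by altered/unaltered, adjust across every motif and set together, and merge lookalike motifs. Don't demand huge counts, as a few dozen SNPs may carry a real hit. Sum the signed differences over each set's imbalanced SNPs: positive points to opening, negative to closing.

Then gather all imbalanced SNPs altering a hit and ask whether their peaks are preferentially open in cells expressing a plausible factor. Naming the protein takes binding or perturbation work. This approach hasn't been widely benchmarked, so see what it adds over a covariate-matched pooled run. It also won't rescue imbalance too faint to detect in bulk.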